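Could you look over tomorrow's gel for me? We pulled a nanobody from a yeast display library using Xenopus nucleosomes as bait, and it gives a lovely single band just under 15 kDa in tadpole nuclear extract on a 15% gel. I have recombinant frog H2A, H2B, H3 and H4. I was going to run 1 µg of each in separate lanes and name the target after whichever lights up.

Add lanes containing equimolar H2A plus H2B, H3 plus H4, and all four, keeping each histone's load and your gel conditions unchanged. Overlapping histones can apparently reassemble on the membrane, so even your single band could reflect a dimer epitope, leaving every individual lane blank. That precedent rests on one nanobody, so check yours. If only a pair reacts, overlay each blotted member with soluble partner or buffer, wash and probe. Signal should require the partner. Then confirm by ELISA, comparing assembled complexes with single histones.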